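Dear colleague,

A mist of oil reveals a halo around bacterial colonies that make surfactant. Its width is read as activity, but also reflects how far the molecules travel. A potent strain can rank low, probably because its peptides dissolve poorly.

Likewise, cages that infer mouse sleep from stillness and regular breathing can flatter a sedating drug, probably by counting quiet waking as sleep. In both cases a side trait earns points, and whoever has most of it looks best.

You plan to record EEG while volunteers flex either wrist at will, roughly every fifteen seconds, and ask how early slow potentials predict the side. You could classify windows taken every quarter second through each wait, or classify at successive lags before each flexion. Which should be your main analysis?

The second option's score, lead time, also rewards a side trait. As mobility widens halos and stillness pads sleep, persistence stretches decoding backward from a movement. In models, accuracy climbs even when the signal cannot forecast the choice, and the lead reflects its relaxation time. You could announce an early decision that doesn't exist.

Take the regular windows, use only past samples, and score prediction of the next side on held-out blocks. If you also show the aligned curve, shuffling labels won't protect it. Compare it with a simulation that has your signal's dynamics and releases movements through an independent random gate at your volunteers' rate.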